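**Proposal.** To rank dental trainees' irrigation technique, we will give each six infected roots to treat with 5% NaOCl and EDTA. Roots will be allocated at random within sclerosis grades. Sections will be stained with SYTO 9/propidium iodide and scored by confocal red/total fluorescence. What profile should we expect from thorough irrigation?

**Review.** Uneven tooth permeability is the obvious worry, but allocation within sclerosis grades deals with it. My concern is that the score treats a porous solid as a bystander during staining. Such materials offer countless weak footholds to dissolved molecules. Cotton used to collect fish mucus lowers the measured antibody, probably by keeping some.

Here the solid itself is measured, so retention would raise the reading, and trainees who erode the most dentin could rank highest.

Expect red near the canal, fading outward, but it may overstate killing. NaOCl, particularly alongside EDTA, can give that profile in dentin containing no bacteria, probably because damaged matrix holds dye. Reports are few, so measure the effect locally. Prepare the practice roots without NaOCl, have each trainee also treat uninfected roots, and image these at matching settings and depths. Score only bacterial signal inside tubules, and rank by culture if it cannot be told from matrix staining.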